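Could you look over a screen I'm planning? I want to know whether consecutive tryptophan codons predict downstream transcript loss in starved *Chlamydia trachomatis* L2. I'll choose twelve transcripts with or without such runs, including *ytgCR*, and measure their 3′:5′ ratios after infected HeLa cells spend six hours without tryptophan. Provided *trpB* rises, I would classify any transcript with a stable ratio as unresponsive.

That rule would misclassify *ytgCR* itself. Its ratio drops with indolmycin or interferon-gamma, but holds steady under simple withdrawal despite strong *trpB* induction. Your marker therefore can't certify any transcript as unresponsive.

Pilot *ytgCR* first, using HeLa cultures treated from 8 to 28 hours after infection. Give them complete medium, tryptophan-free medium, or tryptophan-free medium supplemented with 120 µM indolmycin, and measure *trpB* alongside the ratio. If neither treatment lowers the ratio, resolve that before screening. Otherwise, screen all twelve with indolmycin unless withdrawal alone also produces the drop.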